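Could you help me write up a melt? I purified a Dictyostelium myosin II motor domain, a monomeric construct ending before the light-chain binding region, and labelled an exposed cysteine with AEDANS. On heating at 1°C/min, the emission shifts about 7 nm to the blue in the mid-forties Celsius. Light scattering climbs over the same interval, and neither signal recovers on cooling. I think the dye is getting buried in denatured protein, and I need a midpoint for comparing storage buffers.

A quick write-up might present that midpoint as an equilibrium melting temperature, which an irreversible change cannot give you. Your burial interpretation, however, is reasonable.

Blue shifts become misleading when the label rides on a detachable subunit. An essential light chain, for example, can emit bluer simply by leaving the heavy chain, and you would then need its free spectrum as a reference. Your dye is covalently attached to a monomeric motor domain with no light chain. No subunit can be released, so you can proceed with a standard denaturation analysis.

1. Keep protein concentration and nucleotide conditions identical across buffers, and stay at 1°C/min. Each of these can move the transition.
2. Excite at 365 nm, subtract the blank and plot I450/I535 against temperature. Look over the full spectra and exclude readings badly distorted by turbidity or settling.
3. Draw baselines on both sides of the rise and rescale the ratio so that they lie at zero and one.
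4. Obtain the midpoint T0.5 and width d by fitting P(T) = 1 − 1/[1 + exp((T − T0.5)/d)].
5. Overlay the scattering trace. Its simultaneous rise is consistent with an exposed dye becoming enclosed as the protein unfolds and clumps, although it does not separate those two processes.
6. Repeat with fresh samples in every buffer, and trust only differences larger than the spread between repeats.

Describe the result as an apparent midpoint of irreversible denaturation, with the probe becoming buried in unfolded or aggregated protein. State the concentration and ramp rate alongside it. Buffers that raise the midpoint protect better against heating under those conditions. Shortlist them, then check that the motor retains its ATPase activity at your actual storage temperature.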